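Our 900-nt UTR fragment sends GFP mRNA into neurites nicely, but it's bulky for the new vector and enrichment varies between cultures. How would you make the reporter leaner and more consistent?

I'd map the active region and rebuild the reporter around it. Localization activity often sits within 100 to 300 nt, although some UTRs need several separated elements. Shortening alone probably won't fix the variability, which more often comes from expression level, culture maturity or fractionation.

1. Make about six constructs, comprising four 300-nt tiles overlapping by 100 nt and the first and last 600 nt. Adjust the boundaries to spare conserved blocks and predicted hairpins. Test them in the new vector alongside the full fragment and GFP alone, keeping the same polyadenylation signal.

2. Trim the best piece from each end in roughly 50-nt steps. Even if consecutive trims fail, include one that removes the whole predicted structure they cut into, since a remnant of a dispensable hairpin may disrupt the core. Take the shortest reproducibly active trim from each end and confirm that they work combined, then delete that core from the full UTR to see whether it is also necessary. If the core is weak, try two or three copies with different short spacers, checking for recombination, especially in lentivirus. If no tile works, make 100-nt internal deletions and join the regions that matter.

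3. Keep expression modest, since excess RNA can saturate transport. I'd use low-dose lentivirus with a synapsin promoter, or an inducible promoter if timing matters. Use one titered batch per construct, and fix the plating density, coating, transduction day and harvest day.

4. Express each neurite-to-soma ratio relative to GFP alone from the same culture, across at least three independent preparations. Compare total reporter RNA too, because deletions can alter stability and thereby apparent localization.

5. Check the readout with endogenous controls. On microporous inserts, use a nuclear RNA such as Malat1 to detect soma contamination, plus the transcript your UTR came from. If that transcript varies along with the reporter, suspect the cultures or fractionation. If only the reporter varies, suspect dose.

Confirm the finalist by single-molecule FISH against the GFP coding region, since GFP protein diffuses into neurites regardless of where its mRNA is. Before ordering tiles, I'd also run 3′ RACE, as an internal polyadenylation site could mean part of your fragment is already dispensable.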